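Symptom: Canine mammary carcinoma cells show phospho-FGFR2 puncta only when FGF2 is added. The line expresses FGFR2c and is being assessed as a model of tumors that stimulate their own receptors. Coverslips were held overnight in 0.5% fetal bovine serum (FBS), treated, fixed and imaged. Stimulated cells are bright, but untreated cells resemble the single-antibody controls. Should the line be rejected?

Most people would first use more antibody, but the bright control shows that detection works. Check the overnight medium instead. Starvation can suppress the cells' own FGF2 while leaving them responsive to added ligand.

Repeat the assay with a main arm in fresh 10% FBS and a comparison arm in 0.5%, each for 16 hours. In both, finish with 30 minutes of vehicle, 10 ng/mL FGF2, 300 nM infigratinib, or FGF2 plus inhibitor, always with 5 µg/mL heparan sulfate. Count puncta per nucleus, and stain unstimulated coverslips from each arm for FGF2.

Suspect an interrupted loop if FGF2 and inhibitor-sensitive basal signal are present in full serum and fall together on starvation. Because serum can also activate receptors, confirm the ligand by neutralization and its source by knockdown.

The evidence comes from one human endometrial line, and results elsewhere are mixed, with some FGF loops persisting without serum. Let your staining decide, and accept the starved negative only if FGF2 is preserved.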